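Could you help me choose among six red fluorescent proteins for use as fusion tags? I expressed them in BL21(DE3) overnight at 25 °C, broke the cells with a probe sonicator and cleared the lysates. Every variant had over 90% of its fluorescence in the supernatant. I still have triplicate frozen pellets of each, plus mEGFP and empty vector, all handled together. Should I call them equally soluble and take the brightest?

Don't call it a tie yet. Aggregated fluorescent protein can be fully bright, and your probe may have dispersed it into the supernatant, hiding real differences. Repeat the comparison with gentle detergent and no sonication.

Weigh the spare pellets and suspend them gently in B-PER at 4 mL per gram. Rock for 15 minutes at room temperature, keep a sample of total lysate, and centrifuge for 10 minutes at over 20,000 × g. Bring each pellet to its supernatant's volume with B-PER. Using blank-corrected, linear fluorescence readings, rank by supernatant/(supernatant + pellet). The two should add up to roughly the total, and gaps smaller than the replicate scatter are ties.

If mEGFP extracts badly, suspect unbroken cells and freeze-thaw every sample. Use SDS-PAGE to catch nonfluorescent insoluble protein.

This advice comes from bench experience, and not every lab sees the effect, so compare the new values with your sonicated ones. A drop in a candidate while mEGFP stays fully extracted suggests aggregation. Check your favorites by size-exclusion chromatography before building fusions.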